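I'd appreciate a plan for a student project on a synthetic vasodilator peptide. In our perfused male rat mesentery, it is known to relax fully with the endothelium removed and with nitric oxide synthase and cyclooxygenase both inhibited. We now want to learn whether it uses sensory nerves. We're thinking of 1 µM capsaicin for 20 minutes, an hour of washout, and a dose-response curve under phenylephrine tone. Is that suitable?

Yes, that design suits this peptide. Capsaicin pretreatment misleads when a dilator depends on endothelial nitric oxide (NO), because it suppresses that NO while a compensating prostanoid keeps acetylcholine relaxation looking healthy. Your peptide works fully without endothelium, NO synthesis or prostanoids, so those changes would not account for a lost response. You can run the standard comparison as it stands.

Assign beds to capsaicin or vehicle, and use the same 20-minute exposure and one-hour washout for both. Contract them with phenylephrine to similar pressures and wait for a stable plateau. Give the same series of peptide doses to each bed, expressing every relaxation as a percentage of the phenylephrine-induced pressure rise. Then compare the curves, treating each rat as one replicate.

If the curves overlap, the peptide does not need capsaicin-sensitive nerves to relax this bed. If capsaicin clearly reduces the response, have your student report that as evidence that sensory nerves contribute.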